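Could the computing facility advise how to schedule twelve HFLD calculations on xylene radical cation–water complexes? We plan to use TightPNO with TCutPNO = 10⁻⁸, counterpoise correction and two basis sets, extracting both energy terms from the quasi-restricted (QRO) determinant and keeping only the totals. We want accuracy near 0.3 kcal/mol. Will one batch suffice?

Local truncation is the usual concern, but your thresholds are already tight.

Before booking, note that a condition needed by one component is being applied to the whole sum. That can cost accuracy in a component that never needed it.

Here that component is the Hartree–Fock interaction energy. With QROs, expect totals off by nearly 1 kcal/mol in an uncertain direction, possibly because spin polarization is omitted. Having kept only totals, you might need a rerun.

One batch should do if you change what you extract. Only dispersion needs restricted orbitals, and the unrestricted Hartree–Fock (UHF) runs that generate your QROs already provide a better reference energy, whatever their failings in MP2. Save the UHF energies of complexes and fragments, form the counterpoise-corrected difference, and add QRO dispersion. Save ⟨S²⟩ as well. Request follow-up time for QRO and restricted open-shell totals only if you see strong contamination, for which a deviation of about 0.2 is a warning.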